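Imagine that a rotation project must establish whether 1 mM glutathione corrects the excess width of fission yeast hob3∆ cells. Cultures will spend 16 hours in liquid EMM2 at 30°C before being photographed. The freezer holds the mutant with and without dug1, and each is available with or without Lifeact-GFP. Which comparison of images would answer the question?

A cell's width reflects its genotype, its medium and any reporter it carries. For one strain, write untreated width as B and treated width as B − R. Subtraction gives the rescue:

R = untreated width − treated width.

B must come from that same strain, because deleting dug1 alone corrects much of the defect, and tagged cells also start with a milder one.

Reading a tagged result as the untagged answer assumes that R is equal in both and large enough to see. That step is unsafe. In hob3∆ dug1∆, glutathione brings untagged cells to about wild-type width, while tagged cells look unchanged. Their R may be smaller, or simply unnoticed. Measuring both identically gives

Masking = R(untagged) − R(tagged),

which, with its confidence interval, estimates how much response the reporter removes.

R also depends on the enzyme, since untagged cells with intact Dug1 do not narrow.

Therefore, measure septal width after calcofluor staining in untagged wild type, hob3∆ and hob3∆ dug1∆, treated and untreated, in three biological replicates, and judge glutathione by those values of R.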